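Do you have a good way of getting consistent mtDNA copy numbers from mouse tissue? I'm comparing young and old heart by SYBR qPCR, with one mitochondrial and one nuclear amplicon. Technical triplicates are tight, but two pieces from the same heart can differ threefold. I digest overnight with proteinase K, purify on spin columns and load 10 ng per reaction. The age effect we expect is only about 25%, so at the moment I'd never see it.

My best bet is the spin columns. They recover small mtDNA and long nuclear DNA with different efficiencies, so the ratio shifts with loading and elution. Tight triplicates also point to variation before the qPCR.

Digest 10 to 20 mg completely with proteinase K and SDS at 55°C, treat with RNase A, then use phenol-chloroform and ethanol precipitation. Don't spin out undigested material, and dissolve the DNA overnight. Shearing it, or using a restriction enzyme that spares both amplicons, makes pipetting more consistent.

Sampling is the next suspect. Always take the same region of left ventricle, free of atria, fat and blood, or powder the frozen ventricles and use aliquots. To separate these causes, split one lysate across three columns and three precipitations, and compare separate tissue pieces alongside. If precipitation still scatters, try diluted, heat-inactivated lysate made without SDS.

Also run a dilution series, because 10 ng of heart DNA can bring the mitochondrial signal up early enough to upset baseline correction. About 1 to 2 ng usually suits both assays. Aim for 90 to 110% efficiency, with mitochondrial primers that avoid nuclear copies of mtDNA.

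Your 25% effect is only about 0.4 cycles, so average two extractions per heart, mix ages within batches and plates, and plan on roughly 10 to 12 mice per group.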